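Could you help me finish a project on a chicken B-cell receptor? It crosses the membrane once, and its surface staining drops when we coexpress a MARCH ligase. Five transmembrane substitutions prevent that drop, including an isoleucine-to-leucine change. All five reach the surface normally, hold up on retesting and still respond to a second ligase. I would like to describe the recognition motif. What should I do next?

A substitution can obstruct downregulation even where the ligase needs no particular side chain. Your controls cannot exclude this, however conservative the change.

Replace the entire hydrophobic segment with equally many valines, keeping the boundary anchors, juxtamembrane regions and cytoplasmic lysines. Confirm comparable surface expression, then measure downregulation beside wild type.

If it persists, the replaced side chains are dispensable and your mutants probably interfere. If it disappears while the second ligase still works, a sequence requirement is supported. Until then, say only that these five substitutions are incompatible with downregulation.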